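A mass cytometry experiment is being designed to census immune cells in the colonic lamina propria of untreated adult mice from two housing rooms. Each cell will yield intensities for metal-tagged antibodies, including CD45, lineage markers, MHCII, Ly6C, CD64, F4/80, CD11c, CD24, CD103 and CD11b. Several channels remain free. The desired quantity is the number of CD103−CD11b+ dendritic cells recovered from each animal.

A gate counts every cell satisfying its rules, whichever instrument reads the antibodies. Three colonic populations satisfy CD64−CD11c+CD24+CD103−CD11b+: conventional dendritic cells (A, CD14−CD26+), colon-specific dendritic cells (B, CD14+CD26+) and atypical macrophages (M, CD14+CD26−). The gate count is therefore N = A + B + M, whereas the target is D = A + B.

Because M lacks CD64, F4/80, CD88 and CX3CR1, excluding on those markers leaves an excess of M. Excluding CD14 leaves only A, a deficit of B. Although B + M is approximately 0.3N, that sum does not reveal either term, so no fixed subtraction gives D.

Assign free channels to both CD14 and CD26, which together distinguish all three terms. Plot them within the gate, setting thresholds with controls, CD103+ dendritic cells as CD14−CD26+, and conventional macrophages as CD14+CD26−. For each animal, sampled from matching regions, calculate:

D = N × (fraction CD14−CD26+ + fraction CD14+CD26+).

These identities come from one laboratory and await precursor tracing. Check morphology and phagocytosis in a parallel fluorescence sort.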